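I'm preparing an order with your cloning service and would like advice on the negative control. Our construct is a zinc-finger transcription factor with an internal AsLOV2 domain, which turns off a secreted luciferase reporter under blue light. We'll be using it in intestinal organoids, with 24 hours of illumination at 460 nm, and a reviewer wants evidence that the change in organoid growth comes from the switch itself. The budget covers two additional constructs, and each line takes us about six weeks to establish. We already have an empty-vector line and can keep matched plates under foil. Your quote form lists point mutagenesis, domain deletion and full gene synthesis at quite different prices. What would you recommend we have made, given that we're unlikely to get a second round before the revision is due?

We'd recommend two point mutants of your existing construct, so point mutagenesis is all you need to order. Both use standard AsLOV2 (full-length phototropin) numbering.

1. Q513L is your negative control. It disrupts the relay from the flavin to the Jα helix, so the factor should stay active under illumination. If growth no longer responds to light, that argues against heating or phototoxicity. The usual C450A or C450V is riskier over 24 hours, because cysteine mutants can still switch substantially, probably through flavin photoreduction.
2. I539E mimics the lit state by undocking the Jα helix. It should reproduce the growth change under foil, though perhaps only partly, giving evidence that needs no illumination.

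Domain deletion is a weaker control because it can alter folding and expression, and full synthesis is only worthwhile if your template is difficult to mutate.

Q513L may not lock every fusion, so before committing six weeks, test both mutants beside the original by transient transfection with your reporter, using your actual light regime. After background subtraction, Q513L should match the original's dark output in both conditions, since a dead protein is also flat. I539E should stay low. If Q513L responds, reduce the dose or try adding C450A to it, then retest. If I539E stays active, the fallback is a zinc-finger mutant that cannot bind DNA, so run this test while there is still time to substitute it.

Establish both lines in parallel, with the same backbone and parental organoids, and check that expression is comparable. Then run the original, both mutants and empty vector together, lit and under foil, measuring growth and secreted luciferase from the same wells.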